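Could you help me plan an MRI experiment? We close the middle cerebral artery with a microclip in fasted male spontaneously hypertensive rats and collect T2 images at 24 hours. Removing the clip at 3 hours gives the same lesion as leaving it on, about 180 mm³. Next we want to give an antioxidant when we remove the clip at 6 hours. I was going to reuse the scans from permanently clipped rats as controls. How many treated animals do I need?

The lesion on your scans reflects injury during occlusion plus anything that returning blood adds. An early plateau shows that reopening no longer rescues tissue, but harm from reopening can start hours afterward and push the lesion beyond the permanent value. Leakage through a damaged blood-brain barrier is a possible, unproven explanation. Your old scans could therefore hide a real drug benefit.

1. Pilot the late time. With a snare in this strain, release at 2 to 4 hours should match permanent occlusion, while 6 hours gives roughly half as much again. Provisionally allow for 270 mm³. The evidence is limited and laboratories disagree, so measure whether this happens with your clip, and pilot any other delay separately.

2. Run three concurrent groups: permanent occlusion, vehicle with removal at 6 hours, and antioxidant with removal at 6 hours. Judge the drug against that vehicle group.

3. Use n = 16 × (SD / difference)² + 1 for 80 percent power at a two-sided 5 percent level. Assume an SD of 40 to 45 mm³ until your pilot supplies one. With 45, detecting 50 mm³ takes 14 rats per group, plus an allowance for exclusions.

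4. Watch the artery refill, and scan everyone 24 hours after clip placement. Match anesthesia and feeding. Check glucose before removal, because it climbs if fasted rats eat between operations.

5. Sum (contralateral hemisphere area − surviving ipsilateral area) × slice thickness. Report swelling separately as the contralateral to ipsilateral hemisphere ratio, which edema pushes below 1. Do not expect the indirect calculation to erase an overshoot.

6. If late removal exceeds permanent occlusion, look for increased swelling and undamaged shams before faulting the surgery. If they match, verify that the vessel reopened.

Limit your conclusions to 24 hours, since residual edema may contribute and lasting tissue loss needs a later endpoint.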